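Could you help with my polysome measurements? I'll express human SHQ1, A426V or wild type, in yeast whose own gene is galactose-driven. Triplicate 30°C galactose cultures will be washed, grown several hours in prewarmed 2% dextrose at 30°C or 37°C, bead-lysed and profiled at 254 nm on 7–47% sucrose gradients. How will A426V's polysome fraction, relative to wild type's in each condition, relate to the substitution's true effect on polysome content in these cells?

Dextrose represses the yeast gene, and as its protein is diluted by growth, the cells come to rely on human SHQ1 for H/ACA snoRNP assembly and hence ribosome production. The 254 nm trace mostly measures rRNA, so polysome area divided by total ribosomal area gives the share of ribosomes in polysomes, independent of how much you load.

Growth at 37°C could itself lower that share, particularly in cells relying on a human protein. However, your reference strain also relies on human SHQ1 and receives the same heat and sugar shift, so the comparison at each temperature accounts for this. The acute translational response to warming also largely passes within about an hour. Any extra loss in A426V at 37°C is temperature sensitivity caused by the substitution.

The A426V to wild-type ratio should therefore track the substitution's true effect in each condition, within replicate error. A ratio near one means little effect at that sampling time, and a reproducibly lower ratio means a real polysome deficit. Report it separately for 30°C and 37°C.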